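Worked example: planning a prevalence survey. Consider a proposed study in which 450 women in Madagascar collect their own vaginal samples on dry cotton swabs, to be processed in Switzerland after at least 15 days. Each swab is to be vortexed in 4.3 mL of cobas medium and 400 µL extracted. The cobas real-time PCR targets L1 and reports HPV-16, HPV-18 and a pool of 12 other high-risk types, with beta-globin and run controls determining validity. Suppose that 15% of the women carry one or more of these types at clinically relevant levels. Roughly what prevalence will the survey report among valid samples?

The survey should report a prevalence of about 15%, or roughly 68 positive women if nearly all 450 samples are valid.

Self-collected vaginal swabs tested by PCR detect clinically relevant infections about as well as clinician-collected samples, and dried DNA generally remains amplifiable for weeks. Swabs with too little usable material fail the beta-globin check and leave the denominator, so they are not counted as negatives.

Would different primers and probes give a substantially different figure? That would require many infections to lie near the detection limit or to involve types the test misses. Here, the 15% is defined by the very types cobas targets, at the levels it is designed to detect. Assays disagree mostly over faint infections, and a few such samples would shift this estimate only slightly.

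Sampling error is the remaining calculation. The standard error is √(0.15 × 0.85 / 450), or about 1.7 percentage points, so a survey of this size will usually return a figure between roughly 12% and 18%.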